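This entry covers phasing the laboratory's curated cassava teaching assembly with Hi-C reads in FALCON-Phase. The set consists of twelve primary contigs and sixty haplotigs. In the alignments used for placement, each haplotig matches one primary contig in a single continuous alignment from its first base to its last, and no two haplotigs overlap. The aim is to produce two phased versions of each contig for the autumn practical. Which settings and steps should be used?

Use the default settings. The placement script, coords2hp.py, truncates sequence at alignment boundaries, so an assembly with unaligned haplotig ends can lose heterozygous sequence. Although that loss is documented for only one cassava assembly, it normally justifies comparing length and k-mers before and after phasing. Here every alignment reaches both tips of its haplotig, which leaves no overhang to discard.

1. Gather the primary contigs, the haplotigs and the file that pairs their names. Check that the headers agree, because the pipeline uses them to connect each haplotig with its primary contig.

2. Enter the paired Hi-C read files and the restriction enzyme used for the library in the configuration. Contact counts are normalized by restriction sites, so the enzyme must be right.

3. Run placement with the script as supplied. Editing it to include each haplotig's entire length would give the same haplotig coordinates, since the aligned length already is the entire length.

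4. Run mincing. This divides the contigs into paired phase blocks and the collapsed stretches between them, which gives the Hi-C reads alternative sequences to map to.

5. Map the Hi-C reads and run phasing. Contacts are more frequent within one chromosome copy than between homologues, and this lets the program decide which blocks belong together.

6. Look over the contact support for each block, as in any phasing run. A block with few informative read pairs has a less certain assignment and should be marked for the students.

7. Write pseudohaplotype output to obtain two full-length versions of each contig. Keep unzip-style output too, because it shows where a separate haplotig exists. Elsewhere the two versions share primary sequence, so their agreement does not demonstrate homozygosity.

Record the software version and configuration, and use the default run for the practical.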